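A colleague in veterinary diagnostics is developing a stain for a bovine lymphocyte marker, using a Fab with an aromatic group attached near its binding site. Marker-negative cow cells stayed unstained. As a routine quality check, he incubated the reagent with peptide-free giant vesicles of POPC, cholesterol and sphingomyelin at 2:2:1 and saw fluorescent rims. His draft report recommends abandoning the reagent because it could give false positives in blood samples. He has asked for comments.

The rims do not justify abandoning it. Uncoated vesicles can bind aromatic conjugates that cells barely take up, probably because cells have a hydrated carbohydrate layer. Cholesterol makes the sticking worse despite tightening the membrane, so realistic lipids alone can exaggerate the risk.

He should rebuild the check around 38.8% POPC, 38.8% cholesterol, 19.4% sphingomyelin and 3% DSPE-PEG2000 by moles. Because support for this recipe is limited to one Fab, he should also vary the PEG-lipid between 0 and 5 mol%, holding the other lipids at 2:2:1. At his staining concentration, he should score equatorial intensity over background on 20 or more vesicles per mixture, and keep the lightest coat that makes the conjugate read like unmodified Fab.

Next he should electroform that mixture with one anchored marker peptide per 250 lipids, alongside alanine-mutant and peptide-free controls. If only the intact marker gives signal, and marker-positive and marker-negative cow cells agree, development can continue. That agreement would support specificity without showing that affinities on vesicles and cells are equal.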